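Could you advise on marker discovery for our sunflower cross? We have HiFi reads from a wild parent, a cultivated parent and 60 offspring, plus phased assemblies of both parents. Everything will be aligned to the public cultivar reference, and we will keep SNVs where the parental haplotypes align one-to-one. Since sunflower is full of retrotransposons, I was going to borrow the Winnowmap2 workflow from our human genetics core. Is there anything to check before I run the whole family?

Try minimap2 first. The aligners tie on human data, but Winnowmap2 will probably give worse small-variant F1 here. That ranking rests on few samples, so compare them on your parents.

Wild DNA missing from the reference yields reads that settle on related repeats within your retained regions, even at mapping quality 60. This can hurt more than polyploidy would.

To check, simulate wild-parent reads at 10× and 30×. Retain those drawn mostly from one-to-one regions, repeat the calling, and compare against unfiltered reads. If precision rebounds and extra depth stops hurting, misplaced reads are creating false markers.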